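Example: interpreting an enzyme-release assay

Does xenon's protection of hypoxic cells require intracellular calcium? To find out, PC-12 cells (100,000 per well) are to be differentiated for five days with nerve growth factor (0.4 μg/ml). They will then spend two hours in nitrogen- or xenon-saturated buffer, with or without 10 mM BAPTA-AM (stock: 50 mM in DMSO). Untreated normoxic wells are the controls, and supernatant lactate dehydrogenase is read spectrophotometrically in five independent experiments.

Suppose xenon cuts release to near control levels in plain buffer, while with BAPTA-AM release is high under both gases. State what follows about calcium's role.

Nothing follows about calcium's role, because the BAPTA-AM treatment would injure the cells by itself.

Reaching 10 mM from a 50 mM stock is a fivefold dilution, so those wells contain 20% DMSO. Cultured cells are usually kept at about 0.5% or less, and two hours in 20% can be expected to damage membranes and release lactate dehydrogenase under either gas. The chelator is also at roughly a thousand times its usual loading concentration and far above its aqueous solubility.

High release under xenon looks like lost protection, but solvent injury would give the same result whether or not xenon acts through calcium. The untreated normoxic controls cannot separate these explanations, and five repeats would only reproduce the damage. The plain-buffer comparison still shows that xenon protects.

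To test calcium's role, load the cells with about 10 μM BAPTA-AM, match DMSO across all wells, and include normoxic wells with chelator. If those stay healthy while xenon's advantage over nitrogen disappears, the result would support a calcium requirement.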